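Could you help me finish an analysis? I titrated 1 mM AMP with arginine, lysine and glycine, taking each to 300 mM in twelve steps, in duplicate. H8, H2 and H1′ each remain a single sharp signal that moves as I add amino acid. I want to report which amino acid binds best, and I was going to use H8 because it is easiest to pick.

Following one convenient proton is customary, but another proton might put your amino acids in the opposite order. Averaging separate dissociation constants is no cure, because tiny or almost straight curves often produce wild values.

Start by fitting each signal to δ = δ₀ + Δδmax·L/(Kd + L), where L is the concentration of amino acid in excess. Treat these fits as a diagnostic. An amino acid that gives only straight lines cannot be ranked.

If the protons agree, or only the poorly defined curves stray, fit all three together with a common Kd, giving each its own δ₀ and Δδmax. Rank those constants, print the individual values alongside, and bootstrap the intervals. Should large, saturating curves disagree, check pH, metal ions and reference drift, and give an apparent Kd for each proton.

Next, redo the ranking without H8, then without H2, then without H1′. If an order flips, call it probe-dependent and name the responsible proton. Pooling is not validated for amino acids binding nucleotides, so back any important conclusion with a second technique.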